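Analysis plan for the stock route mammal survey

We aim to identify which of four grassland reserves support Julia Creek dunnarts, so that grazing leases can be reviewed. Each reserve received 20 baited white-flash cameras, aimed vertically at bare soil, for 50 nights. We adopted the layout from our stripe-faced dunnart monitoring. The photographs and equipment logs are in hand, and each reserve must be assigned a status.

Reserves with a confirmed photograph will be classed as occupied. Blank reserves require a detection rate for the Julia Creek dunnart itself, because this layout can largely miss it while recording other small mammals well. Success with stripe-faced dunnarts will carry no weight.

1. We will estimate p from identical stations at occupied sites, dividing target events at least ten minutes apart by working camera-nights.

2. Each blank reserve will be reported with P = 1 − (1 − p)^n, where n is its working effort. If p is around 0.0005, a full 1,000 nights offers only about a 40% chance of detection.

3. We will recalculate using the count's 95% Poisson limits, and again including ambiguous images. Patchy or sparser populations would make these figures optimistic.

4. Where P is low, the status will be "inconclusive", with no claim of scarcity. We will recommend box traps, which may detect this species about ten times as often.

That advantage is uncertain, as results elsewhere are mixed. We will verify it locally by alternating methods on occupied grids.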